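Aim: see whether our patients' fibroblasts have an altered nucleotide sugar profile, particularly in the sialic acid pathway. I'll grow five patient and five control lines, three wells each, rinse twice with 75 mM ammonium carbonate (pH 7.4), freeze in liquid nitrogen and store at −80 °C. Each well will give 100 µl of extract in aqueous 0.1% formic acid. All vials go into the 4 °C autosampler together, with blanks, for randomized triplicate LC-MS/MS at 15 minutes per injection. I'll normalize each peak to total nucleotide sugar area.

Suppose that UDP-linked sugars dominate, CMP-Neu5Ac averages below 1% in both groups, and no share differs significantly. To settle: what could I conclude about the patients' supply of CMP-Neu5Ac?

A CMP-Neu5Ac molecule should survive the brief neutral rinse and frozen storage. It then enters 0.1% formic acid, at about pH 2.7, where its unusually acid-labile glycosyl phosphate bond hydrolyses to give CMP and free Neu5Ac. Thirty extracts injected three times at 15 minutes each require 22.5 hours before blanks, so the average wait exceeds 11 hours. Cooling slows hydrolysis, but substantial, possibly near-complete, loss is likely over that time.

UDP-sugars withstand these conditions much better, so normalizing to total area does not correct the loss. Randomization spreads it across both groups, turning it into scatter that can bury a real difference. UDP-sugars normally dominate anyway, so the profile could look plausible despite the damage.

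Nothing reliable could therefore be concluded about the patients' CMP-Neu5Ac supply, either that it is low or that it matches controls. The small share would reflect what survived in the vial. Plotting each vial's repeat injections against time, alongside a standard held in the same acid, would reveal the decay. The better plan is to extract in cold, neutral acetonitrile/methanol/water, dry, and redissolve at neutral pH shortly before short runs, adding isotope-labelled CMP-Neu5Ac at extraction.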